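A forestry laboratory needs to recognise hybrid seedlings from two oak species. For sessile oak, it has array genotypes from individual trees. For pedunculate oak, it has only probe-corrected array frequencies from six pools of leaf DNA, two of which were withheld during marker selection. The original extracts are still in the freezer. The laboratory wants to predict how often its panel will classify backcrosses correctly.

**Why might simulation overstate success?** Pooling can inflate Fst, even in withheld pools, perhaps by hiding rare alleles.

**How can the laboratory check?** Evidence on the size is limited, so it should genotype the pooled trees separately and calculate Fst against sessile oak both ways.

**What should it simulate from?** Only pedunculate frequencies need adjusting. Change 0 to 0.025 and 1 to 0.975, then replace each frequency f with the first Beta(kf, k(1 − f)) draw closer to sessile oak. Start at k = 200, lowering it until panel Fst loses at least the measured excess.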